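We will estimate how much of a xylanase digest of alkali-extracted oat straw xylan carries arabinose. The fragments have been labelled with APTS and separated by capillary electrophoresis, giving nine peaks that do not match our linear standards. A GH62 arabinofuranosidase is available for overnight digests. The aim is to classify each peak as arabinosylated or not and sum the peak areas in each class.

We will digest separate aliquots with GH62 and GH51 before calling any peak arabinose-free. GH62 can leave a single arabinose in place when the neighbouring xylose carries arabinose or glucuronic acid, even overnight with excess enzyme, whereas GH51 removes it. GH62 alone could therefore undercount.

Relative to undigested material, peaks shifted by both enzymes will be provisionally scored as isolated arabinose, and those shifted only by GH51 as crowded arabinose. Both count toward the total. Because findings differ between laboratories, we will first check our enzymes on known isolated and adjacent substitutions.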